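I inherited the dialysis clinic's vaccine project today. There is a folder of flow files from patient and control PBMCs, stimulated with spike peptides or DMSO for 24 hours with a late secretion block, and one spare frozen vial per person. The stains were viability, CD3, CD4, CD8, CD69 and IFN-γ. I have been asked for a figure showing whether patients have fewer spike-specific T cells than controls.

My worry is who made the IFN-γ. A day is long enough for cytokine from the specific cells to set off MAIT, γδ and NK cells, and together they could be most of the positives. CD3 gets rid of NK cells, but this panel cannot identify the other two. If patients simply have fewer MAIT cells, their CD8 response will look weaker.

Can I rescue the files? Subtracting DMSO won't do it, since this activation follows the peptide response. CD69 won't either, since bystanders express it. I'll label the existing numbers as including bystanders and use the spare vials.

I'll stimulate for eight hours and add TCRγδ, Vα7.2 and CD161 anyway. My order will be live singlets, CD3+, TCRγδ-negative, everything outside the Vα7.2+CD161-high cluster, CD4 or CD8, and finally IFN-γ. I'll divide by the conventional subset and subtract DMSO under the same gates.

First I should compare eight and 24 hours on cells from a few vaccinated volunteers. Backgating those will show roughly how much the old protocol inflates things, though it won't give me a correction for individual patients.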